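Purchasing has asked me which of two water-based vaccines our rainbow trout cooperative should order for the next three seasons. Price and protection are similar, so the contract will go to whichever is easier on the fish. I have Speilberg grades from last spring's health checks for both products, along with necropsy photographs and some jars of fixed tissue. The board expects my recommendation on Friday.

My first instinct is to buy whichever averages lower, but that mainly ranks adhesions. Pigment registers only at grades 5–6, and plain bacterins can pigment trout without adhesions. I'll regrade the photographs for each separately, from 0 to 3 (none, single, moderate, extensive), checking the injection-site fat. Those grades still miss fluid and fibrin, so I'll look for swollen bellies and request martius scarlet blue staining, comparing with any controls. The welfare cost of small spots is unknown. Whatever I can't examine goes to the board as unassessed, making my recommendation provisional.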